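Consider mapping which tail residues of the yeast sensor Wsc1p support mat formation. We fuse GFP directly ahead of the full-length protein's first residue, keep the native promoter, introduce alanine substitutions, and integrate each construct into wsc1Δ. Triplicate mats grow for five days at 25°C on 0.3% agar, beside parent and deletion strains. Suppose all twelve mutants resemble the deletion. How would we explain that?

Let's start by drawing how Wsc1p reaches its workplace. It is a single-pass membrane protein with a cleavable signal peptide at its N-terminus, a heavily O-mannosylated extracellular region and a cytoplasmic C-terminal tail. The signal peptide directs it into the ER and sets that orientation. Only after delivery to the plasma membrane can the tail report cell wall stress to Rom2p and Rho1p.

Now we add GFP ahead of residue one. The signal peptide sits behind roughly 240 residues of a protein that can fold in the cytosol, so targeting and translocation are likely to be badly impaired. Displaced signals sometimes work, and cleavage could then release functional Wsc1p, but we can't count on that. We would more likely get a mistargeted or degraded fusion, whatever its tail sequence. The native promoter cannot fix this, and green fluorescence alone would not show that the sensor is in place.

Could all twelve substitutions really be disabling? A few might remove important contacts, but alanine scans usually find tolerated positions, particularly in a flexible tail. Twelve identical null phenotypes point to something the constructs share. Our parent and deletion strains show that the mat assay works, but neither tells us whether the fusion works before we mutate it.

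So our likeliest explanation is that the N-terminal GFP has disrupted delivery of Wsc1p to the surface, and we have learned nothing yet about individual tail residues. We should integrate the same fusion with an unmutated tail, expecting it also to resemble the deletion, alongside untagged WSC1, which should rescue. We then rebuild the mutants untagged, or with GFP just after the signal cleavage site, and confirm that the wild-type version reaches the surface and restores mats before interpreting any substitution.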